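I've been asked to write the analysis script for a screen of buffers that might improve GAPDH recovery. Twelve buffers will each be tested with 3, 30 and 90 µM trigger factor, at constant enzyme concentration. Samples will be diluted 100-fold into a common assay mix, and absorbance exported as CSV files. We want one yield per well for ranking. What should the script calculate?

The easy design applies one time window to every well, although the wells need not reach full speed together. A cutoff that suits the prompt cases will write off the tardy ones. I remember this from prion-infected brain slices: normal tissue looks undamaged on a schedule adapted from fast-degenerating tissue, but loses neurons weeks later.

My tardy cases will be the high-chaperone wells. Their subunits can be all but folded while bound, yet rebinding after dilution holds up assembly. Initial slopes would shortchange them progressively from 3 to 90 µM, and we might reject our best recovery conditions.

So the script needs traces extending well past a lag that may exceed ten minutes. I'll request a 90 µM pilot, read every 10–15 seconds for 30–60 minutes, to set the duration. The script will slide a window along each trace, wide enough to suppress noise, and flag wells still accelerating at the end for longer recording. For the rest, it will fit the steepest sustained linear segment and return 100 × (sample slope − blank)/(native slope − blank).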